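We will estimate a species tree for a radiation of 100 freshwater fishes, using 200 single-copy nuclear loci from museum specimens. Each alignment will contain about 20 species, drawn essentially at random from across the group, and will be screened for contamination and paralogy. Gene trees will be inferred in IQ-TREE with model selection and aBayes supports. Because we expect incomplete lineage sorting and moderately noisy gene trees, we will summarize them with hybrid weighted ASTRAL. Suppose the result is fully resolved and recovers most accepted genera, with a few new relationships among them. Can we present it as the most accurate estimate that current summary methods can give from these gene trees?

I need to separate choosing a sensible method from having the most accurate one. ASTRAL accommodates incomplete lineage sorting, hybrid weighting discounts unreliable quartets, and aBayes supports are suitable weights. Contamination and paralogy are screened. None of these looks likely to undo the claim.

What stands out is that each gene tree lacks 80% of the species. Random sampling spares me clade-biased gaps, and each species appears in about 40 loci, which sounds comfortable. But ASTRAL works from quartets. A given four species occur together in a locus with probability about 0.0012, so across 200 loci I expect to see them 0.25 times. Roughly 78% of quartets are never observed, and most of the rest appear once. A tree can be recovered without every quartet, but consistency with unlimited loci says little about accuracy at this sparsity, and incomplete gene trees also make the search harder.

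Could another summary method do better with the same input? Each pair of species co-occurs in about eight loci, so a distance method built for missing data, such as Asteroid, has reasonable material. My recollection is that both Asteroid and weighted TREE-QMC can outperform ASTRAL methods when missingness is this severe, though I cannot say that they would here.

The result itself does not settle this. ASTRAL ordinarily returns a resolved tree even on weak evidence, and accepted genera are probably the easy, long branches. The new relationships among them are more likely to rest on short branches, just where methods would disagree.

I would therefore not present it as the most accurate available estimate, since there is a substantial risk that it is not. I would run weighted TREE-QMC and Asteroid on the same gene trees and report the ASTRAL tree as one estimate, treating any new relationship that is weakly supported or changes between methods as unresolved.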